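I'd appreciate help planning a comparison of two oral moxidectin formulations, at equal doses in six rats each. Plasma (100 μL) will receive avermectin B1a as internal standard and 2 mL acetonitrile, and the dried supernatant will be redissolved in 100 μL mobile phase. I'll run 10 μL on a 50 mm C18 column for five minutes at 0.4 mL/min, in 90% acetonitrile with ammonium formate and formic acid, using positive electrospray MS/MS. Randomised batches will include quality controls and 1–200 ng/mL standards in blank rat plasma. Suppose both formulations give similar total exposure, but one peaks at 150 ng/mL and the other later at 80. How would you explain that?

The obvious reading is that both formulations deliver a similar amount of moxidectin, but one releases it more slowly, giving a later, lower peak.

Ion suppression could mislead you, because a short run after protein precipitation can leave phospholipids eluting with the drug, and avermectin may not compensate perfectly. However, it would have to nearly halve the drug-to-standard ratio in one group, specifically around the peak. Your plasma standards share the matrix, batches are randomised, and a constant bias would change total exposure without moving the peak time.

The straightforward explanation therefore holds, provided the difference exceeds variation between rats: the formulations have similar bioavailability, and the one peaking at 80 ng/mL is absorbed more slowly.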